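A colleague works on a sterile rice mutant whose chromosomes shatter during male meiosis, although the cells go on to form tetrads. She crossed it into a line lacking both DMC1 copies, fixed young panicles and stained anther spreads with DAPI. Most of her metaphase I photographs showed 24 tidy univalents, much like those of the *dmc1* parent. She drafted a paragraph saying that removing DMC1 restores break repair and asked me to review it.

Pictures like these arise while sister chromatids are still joined. A repaired chromatid looks whole, but so can a broken one, probably because cohesion holds its pieces against its sister. Centromeric cohesion lasts until anaphase II, so even anaphase I can overstate rescue.

My review asked her to base the claim on anaphase II to early telophase II, keeping metaphase II separate. She needs about 50 such cells per genotype, across several plants, from wild type, both parents and the combined mutant. She should count fragments and bridges, since partial repair can leave every cell damaged but less severely. Unequal sorting of whole chromosomes is not breakage.

For each plant and stage, she should divide fragmented cells by cells scored. Repair is restored only if late fragmentation stays near the *dmc1* level and breaks are shown to form. Seed set should also approach that parent's. Widespread late fragments would mean a milder phenotype with repair still defective.

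The evidence for masking is limited and comes from Arabidopsis, so she should compare the divisions in rice herself.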